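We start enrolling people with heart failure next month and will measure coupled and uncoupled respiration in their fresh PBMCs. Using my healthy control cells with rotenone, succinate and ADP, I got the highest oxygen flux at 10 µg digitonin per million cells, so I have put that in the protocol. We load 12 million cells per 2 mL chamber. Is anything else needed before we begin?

Yes, that dose is probably too high. PBMC titrations are biphasic, and the dose giving maximal flux pushes uncoupled capacity (E) under ADP-stimulated capacity (P) in the complete assay.

Give separate chambers of healthy cells 2, 3, 4, 5 or 6 µg/million, together with pyruvate and malate. After about 15 minutes, supply ADP, glutamate and succinate and read P. Skip oligomycin, step FCCP up carefully, and read E. Correct both for the flux remaining after rotenone and antimycin A.

Keep the dose that brings E/P closest to 1 without sacrificing either rate. Underdosing restricts ADP entry and lowers P, whereas overdosing lowers E and eventually both. This guidance comes from just one laboratory, so confirm your choice in several controls and with each lot. Match their processing delay to your patients', within 24 hours.

During enrollment, flag E/P or P/E below 0.8 and report anything you exclude. Disease could produce a real gap, so retest unusual patients at neighboring doses without forcing equality.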